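A thin sheet of cartilage separates the two faces of a mouse ear. When one face receives repeated ultraviolet B, its dermal melanin rises, while that of the shaded face can fall, for unknown reasons. Using the shaded side as the control exaggerates the gain.

In antibody testing, a supposedly indifferent control virus, coated with VSV-G, can be inhibited by ferret serum, also without explanation. Dividing by it makes neutralisation of the target seem weak. In both cases treatment reaches the comparator. Opposite movements enlarge the apparent effect, and matching movements shrink it.

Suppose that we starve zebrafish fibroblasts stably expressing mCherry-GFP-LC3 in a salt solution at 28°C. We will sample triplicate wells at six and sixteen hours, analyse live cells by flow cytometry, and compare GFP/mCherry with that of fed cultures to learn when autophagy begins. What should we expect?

Starvation can reach this comparator too, since mCherry is broken down in the lysosomes that quench GFP. Both signals head downwards, so the arithmetic resembles the virus assay more than the ear. Early flux may vanish from the ratio, making the onset seem late.

In human cancer cells, red can decline almost as much as green at six hours, with green pulling well ahead by sixteen. That timing cannot be assumed for fish, and even mammalian findings are mixed, so check by plotting each channel over time.

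Starve a line expressing mCherry-GFP without LC3 alongside. At each time, divide the reporter's starved/fed intensity by the control line's, colour by colour. Subtract each result from one, giving autolysosome formation from GFP and degradation from mCherry. Judge onset by when the formation score exceeds replicate noise, and completion of flux by whether degradation follows.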